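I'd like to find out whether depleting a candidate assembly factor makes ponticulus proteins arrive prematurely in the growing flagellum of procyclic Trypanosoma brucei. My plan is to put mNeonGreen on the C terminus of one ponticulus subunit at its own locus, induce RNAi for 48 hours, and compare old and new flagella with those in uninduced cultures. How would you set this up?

Add an N-terminal mNeonGreen line that keeps the native 3′ UTR, and compare both fusions before inducing RNAi. C-terminal tagging disrupts the old-flagellum preference of two ponticulus subunits in these cells, so your uninduced control could already resemble the phenotype you want. Keep mNeonGreen in both lines, since a slowly maturing fluorophore can fake a delay. Plot new-to-old intensity per micrometre, after background subtraction, against new flagellum length. The N-terminal tag might also shift timing, so settle any mismatch by antibody staining of untagged cells. Run the knockdown in the line that matches them.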